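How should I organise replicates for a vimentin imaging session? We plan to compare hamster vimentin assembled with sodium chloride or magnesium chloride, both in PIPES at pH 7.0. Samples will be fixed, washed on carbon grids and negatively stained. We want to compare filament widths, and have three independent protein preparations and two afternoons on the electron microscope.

**Best answer:** Before allocating replicates, ask whether the structures you want will reach the microscope. When handling retains some forms and discards others, replication just repeats the bias.

A divalent cation raises that question because zinc turns vimentin into large bundles that are visible by light microscopy on unwashed slides, while grids suggest hardly any assembly. The bundles probably fail to adhere or come off during washing. For your comparison to suffer likewise, one salt would have to give a product that grids miss. You are using magnesium, though, which gives short filaments readily seen by electron microscopy, and NaCl filaments image well too.

Go ahead with negative staining. Assemble each preparation in both salts and make duplicate grids, giving twelve in all. Image both conditions each afternoon at the same magnification, average the widths within each reaction, and analyse the three preparations as paired replicates.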